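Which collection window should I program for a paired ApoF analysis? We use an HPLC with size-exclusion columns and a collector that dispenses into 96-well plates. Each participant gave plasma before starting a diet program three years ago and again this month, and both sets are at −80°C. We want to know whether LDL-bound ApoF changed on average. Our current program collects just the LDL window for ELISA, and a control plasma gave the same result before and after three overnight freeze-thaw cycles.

Collect from before LDL until past albumin, and estimate baseline LDL-bound ApoF as **the LDL peak plus the peak near 96 kDa**. Over years at −80°C, most ApoF detaches from LDL and shifts to that smaller size. This happens in the stored tube, whichever instrument you use. Your narrow window would miss it at baseline while capturing the intact pool at follow-up, creating an apparent rise. Overnight freeze-thaw tests are too short to reveal the shift.

Calibrate with size standards and make sure your columns resolve the 470 kDa HDL-associated peak from both neighbors. That pool appears stable and must be excluded. Assay every well, cut the peaks at their valleys, and total concentration times volume. Divide the combined LDL and 96 kDa amount by the plasma volume injected.

Check that all peaks together recover roughly 90% or more of the injected ApoF, and that this month's samples lack the late peak. Validation is sparse, and no fixed correction factor is justified. Since storage time differs between your visits, call the baseline values reconstructed and interpret small changes cautiously.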